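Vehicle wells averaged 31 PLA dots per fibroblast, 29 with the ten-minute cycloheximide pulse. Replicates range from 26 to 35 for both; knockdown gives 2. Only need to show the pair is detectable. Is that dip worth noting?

No. A two-dot difference is well within your replicate range of 26 to 35, and the drop to 2 with knockdown is good evidence that the signal depends on your target. You've shown that the pair is detectable, so report the three values with their spread and move on.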